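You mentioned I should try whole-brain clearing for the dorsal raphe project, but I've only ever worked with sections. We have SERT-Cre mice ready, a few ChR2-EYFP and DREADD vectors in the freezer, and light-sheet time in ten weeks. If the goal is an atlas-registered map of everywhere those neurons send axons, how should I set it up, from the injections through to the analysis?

I'd use your ChR2-EYFP, provided it's Cre-dependent, since it usually labels axons well. Skip DREADD fusions, whose tags show where receptor accumulates and can miss axons even after staining. As ChR2-EYFP is also a fusion, co-inject Cre-dependent unfused tdTomato if you can get some promptly. Inject 300 to 500 nL into six mice, angled to avoid the sinus and aqueduct, plus one Cre-negative control. Inject this week and allow five weeks.

Perfuse with 4% PFA and clear using iDISCO+ or Adipo-Clear, budgeting four weeks. Solvents quench EYFP, so stain with anti-GFP and an Alexa 647 secondary, about a week each. Practice on spare brains meanwhile, checking your antibody's methanol tolerance. Section and stain one injected brain first to confirm distal labeling, switching to anti-RFP for the rest if tdTomato reaches farther. Serial sections are also your fallback.

Image at about 4 µm per voxel or finer, adding 488 nm autofluorescence for registration. Register to the Allen atlas with brainreg, segment axons with TrailMap, and report regional density normalized to total labeling, remembering that this includes passing fibers.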